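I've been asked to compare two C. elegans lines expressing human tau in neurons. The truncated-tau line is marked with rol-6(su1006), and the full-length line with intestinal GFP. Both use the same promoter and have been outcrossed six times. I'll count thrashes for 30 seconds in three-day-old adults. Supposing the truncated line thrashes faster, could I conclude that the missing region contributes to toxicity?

The construct and the means of recognising its carriers change together in this design. When two differences always travel as a pair, the measurement gives their combined effect and can't say which was responsible. Every truncated-tau worm would be a Roller, so faster thrashing might lead me to blame a harmless region of tau.

It is tempting to answer that rolling could only be a handicap, which would make any improvement more convincing. That argument fails in inducible muscle Aβ assays, where Rollers paralyze later than strains carrying the same construct with intestinal GFP. The delay is unexplained, and I can't assume it extends to neurons or to thrashing. It does mean that I can't guess the direction of a marker's effect from how clumsy the worm looks.

So I could conclude only that the lines differ. Since rol-6 can mimic protection in the Aβ assay, I want a shared marker before claiming protection here. I'll obtain a full-length tau Roller in the same background, count it alongside the truncated line in three runs, and check tau levels by immunoblot. If possible, I'll repeat with an independent pair both marked with GFP. A real benefit of truncation should keep its direction in both matched pairs.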